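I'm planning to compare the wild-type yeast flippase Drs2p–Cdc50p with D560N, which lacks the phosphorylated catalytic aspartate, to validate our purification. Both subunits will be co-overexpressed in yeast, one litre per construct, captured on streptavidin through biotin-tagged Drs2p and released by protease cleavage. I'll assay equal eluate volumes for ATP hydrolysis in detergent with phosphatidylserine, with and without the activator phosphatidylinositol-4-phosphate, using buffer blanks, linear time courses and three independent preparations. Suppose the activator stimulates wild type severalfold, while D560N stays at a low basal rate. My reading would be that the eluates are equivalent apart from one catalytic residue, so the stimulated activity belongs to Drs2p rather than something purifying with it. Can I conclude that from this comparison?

If Drs2p performs the stimulated hydrolysis, wild type should respond to phosphatidylinositol-4-phosphate and D560N should not. Blanks, linear time courses and independent preparations deal with spontaneous hydrolysis, substrate depletion and chance. An ATPase that binds the resin independently should appear in both eluates, so it would not readily explain the difference.

The remaining alternative is an ATPase that travels with the Drs2p–Cdc50p complex. It would produce the same pattern if the mutant eluate contained much less intact complex. The comparison therefore depends on the eluates being equivalent, yet only culture and eluate volumes have been matched.

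There is a specific reason to doubt that equivalence. Removing the phosphorylated aspartate prevents the pump from reaching its phosphorylated conformations, and its affinity for Cdc50p may depend on conformation. Because capture is through Drs2p alone, a more weakly held partner could be lost during detergent washes. Cdc50p also supports folding and export from the endoplasmic reticulum, so weaker association could change both Drs2p yield and the proteins accompanying it. Co-overexpression does not guarantee co-recovery, and three preparations would simply reproduce any such bias.

Stimulation by the known activator makes Drs2p the likeliest source. However, a low mutant rate looks the same whether the complex is present but inactive, depleted or disassembled, and only the first case provides the intended control.

The conclusion therefore does not follow from equal volumes alone. Quantify both Drs2p and Cdc50p in each eluate, by calibrated gel or immunoblot, and assay matched amounts of Drs2p. If the subunit ratios are comparable and only wild type is stimulated, the activity can reasonably be assigned to Drs2p. If D560N has lost Cdc50p, it cannot be treated as a control differing by one residue.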